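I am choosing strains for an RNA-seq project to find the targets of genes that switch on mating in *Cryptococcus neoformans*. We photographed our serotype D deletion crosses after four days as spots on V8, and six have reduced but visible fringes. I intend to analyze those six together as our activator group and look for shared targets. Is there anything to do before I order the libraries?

Those photographs record what accumulated at a crowded edge over four days. A mutant missing a repressor may filament within about 8 hours yet look weak by then, so your group could mix opposite regulators.

First, spread diluted crosses at matched counts on V8-coated slides. Compare sparse interior fields with wild type at roughly 8, 18 and 44 hours. Keep delayed mutants with fewer filaments in the activator group, and classify early, more filamentous ones as lacking repressors. Not every lab sees this reversal, so verify your assignments by overexpression before sequencing.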